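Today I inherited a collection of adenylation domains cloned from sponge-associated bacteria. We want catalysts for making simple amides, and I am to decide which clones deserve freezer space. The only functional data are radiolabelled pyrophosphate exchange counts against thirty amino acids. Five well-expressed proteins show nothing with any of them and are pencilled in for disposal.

I can't discard these yet. Exchange requires reverse adenylation, and a useful catalyst might effectively run only forwards. I'll rescreen all five against the full panel with ATP, magnesium and 150 mM hydroxylamine (pH 8, 30 °C, 16 hours), trapping any adenylate as a hydroxamate. Then I'll add acidic ferric chloride, centrifuge and read at 540 nm, subtracting enzyme-free blanks. Anything clearly above the no-amino-acid control gets a carrier-loading check by intact mass, using about two equivalents of substrate and ATP so repeated additions don't obscure single loading.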